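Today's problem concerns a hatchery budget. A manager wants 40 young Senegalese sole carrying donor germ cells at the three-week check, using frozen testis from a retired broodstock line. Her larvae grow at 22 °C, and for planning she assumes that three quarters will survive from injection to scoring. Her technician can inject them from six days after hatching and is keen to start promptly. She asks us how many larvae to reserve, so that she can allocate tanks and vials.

A quick calculation would treat incorporation as a fixed property of the cells, and could leave her with fewer than half the fish she needs. The rate depends on the recipients' stage. Roughly one sole in four incorporates cells when injected at the beginning of metamorphosis. With the youngest larvae, despite their immature immunity, she should count on no more than about one in ten. The same goes for fish finishing metamorphosis.

We therefore settle the timing first. Her technician should plan for day 10, watch development daily, and select larvae of about 5.2 mm that are just beginning to transform. An eye starting to move is acceptable, but fully settled fish should be left out.

Now we can use the formula: larvae injected = positives wanted / (survival × 0.27). Here, 40 / (0.75 × 0.27) rounds up to 198, so reserving about 250 gives her a margin.

The planning rate and best day are not firmly established. She should score an initial batch, dividing positives by larvae examined, and revise the budget with her own figure.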